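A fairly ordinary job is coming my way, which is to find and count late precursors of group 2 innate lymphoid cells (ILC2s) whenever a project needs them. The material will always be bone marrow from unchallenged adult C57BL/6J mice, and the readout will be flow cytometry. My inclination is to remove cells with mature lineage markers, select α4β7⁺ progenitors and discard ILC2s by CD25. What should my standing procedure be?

Two of those choices need changing. In such marrow, late precursors bear little α4β7, so selecting for it catches only some. CD25 also fails to flag roughly five percent of ST2⁺ ILC2s, so I'll exclude by ST2. My working definition becomes lineage-negative CD127⁺ CD135⁻ ST2⁻ IL18Rα⁺ PD-1⁻ IL17RB⁺.

How many an α4β7 gate drops is something I must measure myself. Using a few mice, I'll set background with omit-one-antibody controls, confirm bright α4β7 on uncommitted PD-1⁺ IL17RB⁻ progenitors, and count precursors both ways. That gate stays off unless it retains nearly all.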